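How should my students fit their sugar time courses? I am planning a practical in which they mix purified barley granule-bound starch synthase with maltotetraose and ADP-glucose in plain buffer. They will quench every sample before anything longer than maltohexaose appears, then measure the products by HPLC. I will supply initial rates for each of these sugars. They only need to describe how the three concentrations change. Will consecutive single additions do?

The standard treatment is consecutive single additions, and its weakness with this enzyme appears beyond six glucose units, where the known rates fail to explain a buildup at seven and a long product tail. Your samples stop at six, so it suits your practical. Have students integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c as the concentration of length n and k as your supplied relative rate. They should start with maltotetraose alone and overlay calculated and observed concentrations at equal glucose incorporation. Run the class as planned.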